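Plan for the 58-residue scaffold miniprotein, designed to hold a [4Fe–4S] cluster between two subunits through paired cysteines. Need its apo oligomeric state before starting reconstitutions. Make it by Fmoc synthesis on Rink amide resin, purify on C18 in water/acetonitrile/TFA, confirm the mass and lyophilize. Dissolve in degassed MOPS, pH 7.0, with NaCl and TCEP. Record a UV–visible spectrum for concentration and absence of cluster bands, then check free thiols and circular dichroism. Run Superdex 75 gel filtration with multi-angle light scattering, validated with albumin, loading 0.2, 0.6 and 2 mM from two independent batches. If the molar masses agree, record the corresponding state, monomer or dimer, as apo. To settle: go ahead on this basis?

Cysteines arranged to share a cluster could also join two subunits in other ways, so we should ask whether the sample will really be apo. Zinc is the obvious candidate, because it could bridge four thiolates without producing visible cluster bands. However, this peptide is made chemically and purified in TFA, where its thiols are protonated and zinc should separate from it. No later step adds metal. To dimerize the samples fully, we would need roughly 0.1 to 1 mM zinc, far above normal buffer contamination. Trace pickup on the column is also unlikely to give the same mass across a tenfold range of loads.

Disulfides could likewise create a false dimer. Here we have degassed buffer at neutral pH, TCEP and a free-thiol check, so substantial oxidation is unlikely. TCEP itself reacts with Ellman's reagent, but allowing for reductant is a normal part of that assay. Residual TFA is similarly handled in bringing the solution to the stated pH, and circular dichroism would show whether the peptide is grossly unfolded.

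Can we measure something this small? We expect a monomer of roughly 6.5 kDa, so the loads are roughly 1.3 to 13 mg/mL. That should scatter enough light to distinguish monomer from dimer, even after column dilution. Light scattering gives mass independently of elution position, so an expanded apo monomer would not pass for a dimer. Albumin checks the instrument, and a few percent of error in the refractive index increment cannot produce a twofold mistake. An exchanging mixture should give intermediate or concentration-dependent masses, which the loading series is there to reveal.

The remaining risks look small, so we should go ahead as planned. If both batches give a consistent monomer or dimer mass at all three loads, we can be reasonably confident in recording that as the apo state in this buffer and concentration range.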